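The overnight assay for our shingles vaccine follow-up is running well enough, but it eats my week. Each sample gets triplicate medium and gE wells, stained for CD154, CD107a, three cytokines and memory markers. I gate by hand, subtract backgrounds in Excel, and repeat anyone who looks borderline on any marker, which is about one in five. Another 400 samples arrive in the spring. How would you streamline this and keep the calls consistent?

I'd automate the gating and replace the borderline repeats with a fixed rule. Build one template in FlowJo or openCyto, apply identical gates to each donor's medium and gE wells, and script the subtraction and QC in R.

Choose one primary endpoint, usually CD4 cells expressing at least two of CD154, IFN-γ, IL-2 and TNF. Keep CD154 alone, CD107a and memory descriptive. The first two can be noisy overnight even after subtraction. This varies between labs, so check whether they drive your repeats. Call positives from pooled counts using Fisher's exact test plus a minimum fold rise (try threefold) and net frequency set from your existing backgrounds. Repeat only technical failures, such as low viability, too few events or failed controls.

Before spring, reanalyse about 50 old samples, including borderlines, then lock the rules. If dropping a replicate barely changes the calls, move to duplicates. A reference donor on every plate will reveal drift.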